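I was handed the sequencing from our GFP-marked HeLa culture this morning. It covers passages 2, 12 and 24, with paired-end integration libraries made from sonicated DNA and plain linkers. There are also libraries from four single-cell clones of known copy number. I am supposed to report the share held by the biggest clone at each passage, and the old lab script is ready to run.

I see that the script demands 95% whole-read identity in BLAT. If HeLa differs from the reference beside an insertion, that clone's reads could fail together, and I would never see it. I'll use BWA-MEM, requiring good mapping quality, an exact first three genomic bases and 60 aligned bases. I don't know whether our line is affected, so I'll test both filters: each k-copy control should give k sites near 1/k. The script also counts shear lengths, which dominant clones exhaust despite correction. Lacking molecular identifiers, I'll check large clones against read fractions, remembering PCR bias.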